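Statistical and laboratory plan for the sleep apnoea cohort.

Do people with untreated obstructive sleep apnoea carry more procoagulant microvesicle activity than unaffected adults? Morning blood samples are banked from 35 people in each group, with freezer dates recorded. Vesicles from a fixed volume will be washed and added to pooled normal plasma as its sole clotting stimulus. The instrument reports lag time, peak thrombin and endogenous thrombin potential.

The essential condition is antibody blockade of tissue factor pathway inhibitor (TFPI). In untreated plasma, weak vesicles tend to produce delayed, variable curves that never regain baseline. Their endogenous thrombin potential is then missing, and their peaks are too high because the alpha-2-macroglobulin correction cannot be applied. Removing such samples would selectively discard the least active participants.

1. **Collect the pool.** We will use Sarstedt Monovette 0.106 M citrate tubes, chosen for low contact activation so that blanks remain flat. Each donor's first tube will be discarded.
2. **Process it.** Blood will be spun at 2,000 g for 15 minutes at room temperature. Plasma will be pooled, spun again and stored at −80°C.
3. **Block TFPI.** Freshly thawed plasma will be incubated with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. We will titrate against weak samples and blanks, starting at 100 µg/mL.
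4. **Fill the plate.** Duplicate wells will receive 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Calibrators will use identically treated plasma. We will omit corn trypsin inhibitor, which suppresses the vesicles' contact signal, and phospholipid, which narrows group differences.
5. **Record.** After 10 minutes of warming, calcium and fluorogenic substrate will start a 90-minute reading.
6. **Qualify the batch.** The supporting evidence is thin, especially for tubes. Cohort testing will begin only once treated blanks stay flat and healthy-donor curves finish with closely agreeing duplicates.
7. **Analyse.** Log peak will be regressed on group, adjusting for storage time. Endogenous thrombin potential, which tends to separate groups less, and lag time will be secondary outcomes.

Conclusions will concern isolated vesicles with one natural inhibitor disabled. They will not address TFPI regulation, participants' own plasma or personal thrombosis risk.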